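When does "undetected" fail to mean "absent"?

Photoelectron spectroscopy follows excited molecules by knocking out electrons with light. It can skip a slow intermediate, possibly because the pulse lacks the energy to ionise that state, so the whole sequence looks too fast.

In developing mouse heart, common antibodies to "total" vinculin, an adhesion protein, miss a phosphorylated pool in the cytoplasm, possibly because its shape differs. Both methods lose sight of their target when it changes form.

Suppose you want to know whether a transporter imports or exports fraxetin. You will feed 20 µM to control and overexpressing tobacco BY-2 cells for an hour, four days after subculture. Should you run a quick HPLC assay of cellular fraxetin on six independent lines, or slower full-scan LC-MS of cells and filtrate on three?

The quick assay also sees just one form of a changeable target.

| Case | Detector | Form missed |
|---|---|---|
| Molecules | Light pulse | Slow intermediate |
| Heart | Antibody | Phosphorylated vinculin |
| BY-2 | Fraxetin peak | Sugar conjugates |

These cells glycosylate over half the dose within an hour and store the products, so their contents will read low. The analogies cannot predict a further twist: an exporter can raise free intracellular fraxetin while depleting the much larger conjugated pool. All six lines could agree on import and be wrong.

Choose LC-MS. Match cell density and induction, filter, and freeze both fractions immediately. Quantify parent and glycosides, calibrating the latter against fraxin, and sum the moles in cells (C) and medium (M). Check that recovery of the dose is similar across lines. A lower C/(C + M) than in controls, with more compound in the medium, supports export, and the reverse supports import.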